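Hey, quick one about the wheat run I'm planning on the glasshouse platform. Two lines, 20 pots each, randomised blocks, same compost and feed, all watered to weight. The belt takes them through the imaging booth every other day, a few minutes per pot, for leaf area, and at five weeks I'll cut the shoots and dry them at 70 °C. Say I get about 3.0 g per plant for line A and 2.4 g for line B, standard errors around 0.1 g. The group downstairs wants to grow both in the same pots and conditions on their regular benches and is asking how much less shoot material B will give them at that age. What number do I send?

Your plants get belt rides and theirs won't, and repeated shaking can shorten wheat shoots. But a few gentle minutes every other day is a very small dose, and both lines get it, so one would have to be far more sensitive than the other to shift a 20% gap. I wouldn't adjust for it.

Tell them to expect about 0.6 g less dry shoot per plant from B at five weeks, or 20% less than A (2.4 versus 3.0 g). The standard error of that difference is about 0.14 g, so the 95% interval is roughly 0.3 to 0.9 g.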